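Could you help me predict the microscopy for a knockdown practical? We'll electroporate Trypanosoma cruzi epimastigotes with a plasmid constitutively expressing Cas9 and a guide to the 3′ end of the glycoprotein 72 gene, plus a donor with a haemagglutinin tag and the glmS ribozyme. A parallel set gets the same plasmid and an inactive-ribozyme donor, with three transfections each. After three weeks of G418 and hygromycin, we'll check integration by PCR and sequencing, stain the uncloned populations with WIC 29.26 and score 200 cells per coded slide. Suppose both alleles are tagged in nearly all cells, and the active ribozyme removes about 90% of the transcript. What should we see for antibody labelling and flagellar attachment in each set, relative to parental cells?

Following the message first, ribozyme cleavage separates it from its poly(A) tail and it decays. T. cruzi can supply enough glucosamine-6-phosphate to drive this without added inducer. Three weeks of growth should dilute the old protein, leaving very roughly a tenth as much GP72 to reach the flagellar attachment zone. WIC 29.26 then detects a glycan on that protein, so residual GP72 and any other carriers of the epitope can leave some staining.

Off-target Cas9 cutting could in principle damage attachment, but it would have to affect much of three independent, uncloned populations while sparing controls carrying the same Cas9 and guide. That is very unlikely. The tag and replacement 3′ untranslated region could also alter GP72 function or abundance, but any effect is probably modest and would show in the inactive set.

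I'd expect the inactive-ribozyme cells to look essentially parental, with clear labelling and flagella attached along the body. The active-ribozyme cells should show markedly weaker labelling and frequent partial or complete detachment, with the flagellum still emerging from its pocket. Some will retain enough GP72 to look normal, so don't expect 90% knockdown to mean 90% detachment. Use identical exposures and score attachment by phase contrast, since dim flagella are easily missed.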